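A total overstates the component it is named after whenever something else contributes and the blank misses it. Weight lost on heating polyamine-coated nanotubes is called polymer, but probably includes tube carbon that burns early with the coating. Bare tubes survive those temperatures, so they give false reassurance. Measuring nitrogen estimates the polymer separately.

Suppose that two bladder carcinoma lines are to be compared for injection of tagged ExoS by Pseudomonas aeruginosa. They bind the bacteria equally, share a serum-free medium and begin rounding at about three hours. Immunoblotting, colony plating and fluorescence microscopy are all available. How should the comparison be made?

A blot of trypsin-treated cells would be another such total. Injected effector is the polymer, while effector from internalized bacteria is the tube carbon, counted under the wrong name. The line with greater uptake could falsely appear more heavily injected.

Matched binding cannot exclude this: uptake may differ severalfold, and bands can follow it, on evidence that remains correlative. Nothing here isolates the target as nitrogen does, so measure the suspected contributor. Alongside the blot, infect slides for the same duration and for a shorter one, before rounding. Stain external bacteria, then permeabilize and stain all bacteria in a second colour. Count each population in about 150 cells per condition, and attribute a band difference to injection only where uptake is negligible or alike.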